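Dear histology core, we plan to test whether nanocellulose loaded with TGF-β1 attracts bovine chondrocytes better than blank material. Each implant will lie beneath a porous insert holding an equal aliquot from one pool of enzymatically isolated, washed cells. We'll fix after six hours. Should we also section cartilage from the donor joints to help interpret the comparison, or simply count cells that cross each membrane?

A count of arrivals can mislead when treatment also changes how many cells are free to travel, since a larger supply passes for stronger attraction. Brain imagers face something similar when an MRI signal related to fibre spread also carries differences in myelin density.

In explants cultured for weeks, surface erosion appears to liberate chondrocytes, so decaying controls can outscore a protective factor. Labs disagree about this, and explant users should check by grading erosion alongside their counts.

However, that requires tissue in the well, and your cells will already be out of their matrix and equally divided. Donor sections could not explain a difference between aliquots of one pool. Take your second option, and compare the numbers of cells crossing toward loaded and blank implants directly.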